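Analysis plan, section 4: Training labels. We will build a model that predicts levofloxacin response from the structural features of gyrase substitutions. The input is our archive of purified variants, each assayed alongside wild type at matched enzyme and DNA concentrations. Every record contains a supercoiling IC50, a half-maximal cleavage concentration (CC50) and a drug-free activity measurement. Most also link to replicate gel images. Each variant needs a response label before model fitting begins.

Labels based on IC50 and CC50 alone could teach the model that resistant variants are sensitive. Cleavage can collapse while inhibition stays normal and CC50, being relative to each curve's maximum, even falls. For normally active preparations, we will therefore measure linear DNA as a percentage of input, subtract each enzyme's drug-free baseline from its saturating plateau, and calculate the variant-to-wild-type ratio with replicate uncertainty. "Sensitive" will require preserved plateau and potency. Markedly lower plateaus or higher CC50 values will indicate resistance, and modest losses partial responses. Normal-looking records without recoverable plateaus will remain undetermined and be excluded from training.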